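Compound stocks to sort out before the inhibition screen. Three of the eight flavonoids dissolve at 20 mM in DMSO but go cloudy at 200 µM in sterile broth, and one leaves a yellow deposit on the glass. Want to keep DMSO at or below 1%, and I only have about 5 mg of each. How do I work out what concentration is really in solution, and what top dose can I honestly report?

Measure what remains after spinning, and report the highest concentration that stays dissolved under assay conditions. Cloudiness means 200 µM is only nominal.

- Make twofold dilutions in DMSO, then add each 1:100 to warm broth, giving 200 to 6.25 µM at 1% DMSO. At 0.5 mL each, this uses about 10 µL of stock.
- Incubate without cells in your assay vessels, sampling at the start and endpoint.
- Spin at 16,000 g for 15 minutes, avoiding filters, which can bind flavonoids.
- Dilute supernatants 1:1 in methanol, respin, and read against matched standards and blanks by UV, or HPLC if broth interferes or colour changes.

Use the highest dose with at least 80% recovery, reporting inactives as "no inhibition up to X µM". Include compound-only blanks, because yellow deposits can distort readings.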